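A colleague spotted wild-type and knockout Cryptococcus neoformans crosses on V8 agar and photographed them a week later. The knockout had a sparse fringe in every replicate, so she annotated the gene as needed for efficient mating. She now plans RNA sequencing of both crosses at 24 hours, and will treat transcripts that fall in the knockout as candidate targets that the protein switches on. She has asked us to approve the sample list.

Review: Hold the sequencing until the gene's direction is known. A repressor knockout can filament by about 8 hours and still have a poor fringe later. Its pheromone transcript can also peak early and be well below wild type by 24 hours, so this design could appear to confirm a backward annotation.

She should mix partners equally at matched counts and spread them over thin V8 films on slides, diluted enough to separate cells while wild type still filaments. The films need to stay moist at 26°C under identical lighting. At about 8–9, 18 and 44 hours, she should count filaments per microcolony in comparable interior fields at 100–200×. An earlier start with more filaments points to repression, whereas a later start with fewer supports her annotation. Overexpression should give the opposite effect.

She can then choose sequencing times from pheromone measurements at 0, 3, 6, 9, 12 and 24 hours. The reversal is not seen consistently across labs, so she should test for it by running her usual spots alongside.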